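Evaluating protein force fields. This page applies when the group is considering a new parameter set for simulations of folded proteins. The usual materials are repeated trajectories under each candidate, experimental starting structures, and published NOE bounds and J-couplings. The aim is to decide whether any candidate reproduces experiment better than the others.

NOE bounds come from signals averaged over vast numbers of moving molecules, whereas a trajectory samples only some of their conformations. Scoring runs individually can therefore exaggerate disagreement. Replicate error bars also omit differences between proteins, which can outweigh the force-field effect.

1. Select diverse, ligand-free monomers, ideally dozens, since a handful may not resolve small effects. Run at least three replicates with matching conditions and windows. Record which force field refined each reference, as it may have an advantage.

2. Pool equal-length replicates before scoring, to approximate the measured ensemble. For each restraint, R = [mean(r^−p)]^(−1/p), with r being each run's distance averaged using the same exponent. Choose p = 3 for windows up to roughly the tumbling time and p = 6 for much longer windows. Try both when uncertain.

3. Compute v = max(0, R − upper bound), sum, and divide by the number of all restraints. Apply pseudoatom corrections only once, or the bounds become too loose. Retain individual run scores to spot instability.

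4. Investigate the largest violations. Several on one residue may signal a misassignment big enough to tilt the comparison. Make justified corrections for all candidates, and show corrected and uncorrected results.

5. Measure deviations in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD, because gains often carry losses elsewhere. Keep structural metrics per run.

6. Fit mixed-effects models with force field fixed, and protein and nested replicate random, since runs of one protein are related. Pooled scores need no replicate term. Power-transform metrics with non-Gaussian residuals. Compare maximum-likelihood fits with and without force field by a likelihood-ratio test, then test pairs per metric with false discovery rate control.

7. Repeat without each protein and each replicate, because one unraveling peptide can produce an apparent winner. Report effect sizes and conflicts, even if no ranking emerges.

Expect related force fields to differ by mere hundredths of an ångström in mean violation. That expectation rests on short, unconverged runs of folded proteins, so check it by extending some of yours.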